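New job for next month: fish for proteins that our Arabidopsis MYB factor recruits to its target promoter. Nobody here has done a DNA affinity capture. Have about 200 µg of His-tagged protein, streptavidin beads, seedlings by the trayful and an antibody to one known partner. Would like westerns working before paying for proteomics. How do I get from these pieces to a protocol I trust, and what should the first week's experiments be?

I'd immobilize biotinylated promoter DNA, load your MYB, add nuclear extract, and optimize on the known partner. Amplify 200 to 400 bp with one 5′ biotinylated primer, alongside a version with mutated MYB sites.

Spend days one and two making templates and extract. Isolate nuclei from 10 to 20 g of seedlings, extract with 0.4 M KCl and protease inhibitors, dialyze to 100 mM, and clarify.

On day three, titrate 0.1 to 1 µg MYB against 2 pmol DNA on 20 µL magnetic beads. Try 20 mM HEPES pH 7.9, 100 mM KCl, 10% glycerol, 1 mM DTT and 0.05% NP-40. Find the lowest dose giving strong, site-dependent binding.

On days four and five, load MYB in twofold steps around that dose, add 250 µg extract and 5 µg poly(dI-dC) for an hour at 4 °C, wash three times, and elute in SDS buffer. Compare both templates with and without MYB, blotting for His and the partner beside 5% input. Keep the lowest dose giving near-maximal partner signal, since with some factors extra protein reduces recovery even before the DNA is full.

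If MYB binds but the partner doesn't at any dose, try less salt, more extract, or seedlings with the pathway induced. If the partner sticks everywhere, raise salt and competitor. Pay for proteomics once three independent extracts show recruitment that depends on MYB and its sites. Freeze your protein in single-use aliquots, since it should cover about 200 reactions.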